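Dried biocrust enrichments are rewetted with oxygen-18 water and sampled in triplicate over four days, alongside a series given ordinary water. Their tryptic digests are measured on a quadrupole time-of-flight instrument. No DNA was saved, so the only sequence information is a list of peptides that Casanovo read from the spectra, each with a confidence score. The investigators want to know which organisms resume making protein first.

The procedure follows from how a spectrum acquires its sequence.

Gaps between fragment peaks reveal residues. Where a peak is missing, several residue orders fit the same mass, and the sequencer must guess. Repeated spectra of one peptide can therefore yield both its true sequence and near-correct variants.

Suppose every guess enters the database. The search keeps one winner per spectrum, and a variant fitted to those peaks may score highest. Decoys were never fitted, so they rarely expose it. Deleting that winner later leaves the spectrum unassigned. Competitors must therefore go before the search, and the effect of tightening the cutoff is:

Net gain = true peptides freed from competition − true peptides excluded.

The first term can exceed the second, which leads to these steps.

1. Predict from the ordinary-water series, because heavy labeling defeats sequencing. Mix heavily labeled digests 1:1 with unlabeled digest before measurement. Heavy material alone is unusable.
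2. Pool the predictions and **retain only scores above 0.99**.
3. Search them intact, with cleavage off, at a 1% false discovery rate. Quantify oxygen-18 with MetaProSIP.
4. Search afresh at several cutoffs, since trimming old results can reveal only losses. Inspect reassigned spectra, and choose the cutoff maximizing labeled peptides seen in at least two samples and matching plausible reference proteins.
5. Add tryptic peptides from an absent organism at foreign-to-target ratio r. E foreign hits imply about E/r false hits among T target hits, so the false discovery proportion is E(1 + 1/r)/(T + E). Aim near 1%. Near-correct variants escape this estimate, so also track the fraction matching no reference.
6. Assign lowest common ancestors with leucine and isoleucine equated, requiring three replicated peptides per taxon. Check unassigned or surprising labeled peptides by similarity search, then compare time points.

Support comes from simple communities analyzed with Casanovo 3.5 and MS-GF+, so step 4 must settle the cutoff for this instrument.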